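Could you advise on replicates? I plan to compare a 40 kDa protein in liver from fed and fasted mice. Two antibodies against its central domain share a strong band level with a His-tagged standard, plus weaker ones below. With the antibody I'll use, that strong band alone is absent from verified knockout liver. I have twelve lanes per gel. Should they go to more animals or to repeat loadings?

Replication only helps if the band is right, and two antibodies to one domain are the sort of witnesses that can be wrong together. Yeast workers meet this when several signs of a weak wall all turn out to reflect retained glycerol.

The blot version is a probable shared off-target that lines up with a tag-retarded standard and distracts from the true, fainter band underneath. That mistake requires the identification to rest on those coincidences. Yours rests on a verified knockout, with your own antibody and tissue, and an unrelated cross-reaction wouldn't be expected to vanish with the gene.

So quantify the strong band and spend the lanes on animals. Five fed and five fasted, interleaved, leave room for a ladder and a pooled sample linking gels. Normalise to total protein, and count each mouse once.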